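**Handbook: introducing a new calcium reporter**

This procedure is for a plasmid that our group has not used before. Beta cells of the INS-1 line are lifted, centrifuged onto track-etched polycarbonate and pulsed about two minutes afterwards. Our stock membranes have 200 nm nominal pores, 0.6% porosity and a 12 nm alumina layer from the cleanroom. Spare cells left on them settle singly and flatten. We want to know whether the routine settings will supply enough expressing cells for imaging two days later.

Use the routine procedure with the stock membranes. Pulsing soon after centrifugation becomes a problem when cells land on bare, PVP-coated or fibronectin-coated polycarbonate, where they probably adhere too slowly to seal the pores. Our membranes already present alumina, and the cells spread on it, so there is no reason to add a coating or screen other surfaces.

1. Check pore coverage. Pores per cell are roughly porosity fraction × (cell diameter / pore diameter)². A 10 µm cell covers 0.006 × (10,000 / 200)², or about 15. Keep this geometry, because lower porosity reaches fewer cells and 300 nm pores kill more.
2. Prepare labelled plasmid at 0.2 mg/ml in water. The label lets you see entry before any protein is made.
3. Load about 2,700 cells/mm² and spin at 200g for one minute to bring them onto the membrane.
4. Place the membrane on the plasmid solution, with the electrodes 0.5 mm apart. Apply two 40-second trains of 28 V, 200 µs pulses at 40 Hz. Keep the usual delay so that runs remain comparable.
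5. Include untreated cells and cells pulsed without plasmid. These set the background and separate harm from the pulses from harm associated with DNA.
6. Measure the label in a portion of the cells immediately, then reseed a known number so that later losses can be calculated.
7. At 48 hours, record expression and absolute cell count. A viability stain alone overlooks cells that detached and were washed away.
8. If counts drop only when plasmid is present, try less of it. The link between dose and toxicity is only correlational, and a lower dose may leave more cells untransfected, so check both outcomes.

Multiply the surviving count by the expressing fraction to obtain the yield for this reporter, and scale the number of membranes to the imaging session.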